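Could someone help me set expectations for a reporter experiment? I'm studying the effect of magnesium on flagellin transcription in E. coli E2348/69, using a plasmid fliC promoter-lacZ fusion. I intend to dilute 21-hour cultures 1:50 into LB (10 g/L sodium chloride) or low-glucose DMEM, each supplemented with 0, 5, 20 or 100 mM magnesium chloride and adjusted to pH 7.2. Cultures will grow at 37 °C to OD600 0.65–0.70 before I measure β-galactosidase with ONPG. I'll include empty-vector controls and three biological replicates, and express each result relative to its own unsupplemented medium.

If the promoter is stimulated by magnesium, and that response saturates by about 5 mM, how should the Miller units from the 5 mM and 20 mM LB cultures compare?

The comparison depends first on whether the added magnesium stays available. LB contains little of its own, roughly 0.1 to 0.2 mM, and its peptides, organic acids and phosphate will bind some of what you add. Growth to this density consumes only a small fraction of a millimolar. Magnesium phosphate precipitation could remove more and inflate the optical density, but it is mainly a concern at 100 mM, at alkaline pH or on autoclaving. With sterile stock added to cool LB at pH 7.2, both cultures should stay at or near the plateau you describe.

The salt also brings chloride. Your LB already contains about 171 mM, so the two cultures will have roughly 181 and 211 mM. That is a 17% difference, with about 45 mOsm of extra solute. Flagellar expression does respond to salt, but substantial repression generally takes much larger increases, so I would expect little effect here. The 100 mM condition adds 200 mM chloride, and that is where a matched sodium chloride control is useful.

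Finally, some magnesium may travel with the culture into the assay, where it is a cofactor for β-galactosidase. Standard Z buffer already supplies 1 mM, which essentially satisfies the enzyme, so extra carryover should not appreciably raise its activity. Any magnesium haze formed when carbonate stops the reaction can be spun out before reading, or avoided by first resuspending the cells in Z buffer. Harvesting at the same density also means that both cultures have had the same number of doublings to dilute enzyme inherited from the inoculum.

You should therefore expect about the same Miller units at 5 and 20 mM, with a ratio near one and both above unsupplemented LB. Their fold changes will match too, since they share a denominator. Your doses would show the plateau but miss the rise, so add points around 0.5, 1 and 2 mM if you want its shape.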